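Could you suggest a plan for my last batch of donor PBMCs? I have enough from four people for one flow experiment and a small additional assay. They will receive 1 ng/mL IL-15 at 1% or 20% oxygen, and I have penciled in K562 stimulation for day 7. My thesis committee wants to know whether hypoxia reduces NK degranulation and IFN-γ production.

Bring the flow harvest forward to day 3, keeping the PBMCs unfractionated. By day 7, CD107a evens out and IFN-γ can favor hypoxia, apparently because dividing normoxic controls lose cytokine output.

Challenge for five hours at each culture's oxygen level. For each donor, divide the background-subtracted percentage of positive NK cells at 1% by that at 20%, and report both values.

Spend the remaining cells on day 7 target killing, which stays impaired. Evidence for this timing is limited, so check both days in a few donors when more blood arrives.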